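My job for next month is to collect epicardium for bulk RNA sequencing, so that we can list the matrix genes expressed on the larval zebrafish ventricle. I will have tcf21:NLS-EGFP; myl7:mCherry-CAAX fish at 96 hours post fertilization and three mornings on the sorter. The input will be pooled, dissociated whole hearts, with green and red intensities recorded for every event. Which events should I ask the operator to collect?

My instinct is to ask for green without red. But in these fish some ventricular epicardial cells are faintly red, so I would be binning part of the tissue I want. My matrix list would probably lean towards the outflow tract.

The confocal therefore comes first. I need intact hearts at sorting age, and a record of where green cells carry red. The existing observations are only qualitative, so I must judge the fraction myself.

At the sorter I'll set boundaries with unlabelled and single-colour hearts, then view red across all live green singlets. I'll also take red-only cells as cardiomyocytes.

Could the extra cells spoil my libraries? Possibly. The red might be weak transgene expression, or it might be attached muscle membrane bringing RNA along. I'll compare postnb, wt1a and aldh1a2 against ttn.2 and myh7 in both fractions, remembering that this catches only gross contamination.

If my images put the red-tinged epicardium on the ventricle, I'll ask for the double-positive singlets to go in with the green ones.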